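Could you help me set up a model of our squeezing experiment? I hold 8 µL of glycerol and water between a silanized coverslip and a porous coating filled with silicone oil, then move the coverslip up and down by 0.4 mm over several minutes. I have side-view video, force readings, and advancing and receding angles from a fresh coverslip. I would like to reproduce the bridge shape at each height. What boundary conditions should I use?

Most people would first give the coverslip its dry angles, or make it slippery because oil can travel along the bridge. Both choices can badly underestimate its angle range. Oil that only partly wets the glass can collect in a pinning ridge, roughly doubling that range and removing the plateaus.

1. Extract angle and radius at each end. Expect the coating end to slide at a steady angle while the coverslip end stays nearly still and changes angle.
2. Check transfer with dyed oil. Cycle a sessile drop's volume on a coverslip before and after oil arrives, looking for a wider range.
3. Measure the cloaked tension γ by pendant drop, and estimate the oil's angle on the coverslip.
4. Model small ridges at both plates. At each height, solve γ cos θ = γog cos θog − γod cos θod for θod. Here θ is your measured apparent angle, og means oil–gas, and od means oil–drop. Oil angles are measured through the oil, and zeroing both assumes complete lubrication.

Evidence for the ridge is indirect, and your model takes angles as inputs, so keep those controls.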